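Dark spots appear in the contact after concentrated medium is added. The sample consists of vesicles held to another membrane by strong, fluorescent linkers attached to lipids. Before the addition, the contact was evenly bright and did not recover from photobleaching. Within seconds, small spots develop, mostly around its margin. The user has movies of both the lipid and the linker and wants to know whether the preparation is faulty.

The likely cause is water blisters displacing intact bonds. Bleaching reports only diffusion, and stretched bonds feel a far greater drive toward close contact. Crowding keeps blisters small and marginal, but they still clear out the linker. Before discarding the sample, confirm that the spots line up with lipid domes. Then total the linker fluorescence across the adhered area in early frames, correcting for background and bleaching. A preserved total points to displacement, and a falling one to rupture. Run this check each time, because conservation rests on limited evidence.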